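A hasty reader of a luminescence assay counts all light above the buffer blank as tagged protein. But when that protein is carried in delivery particles, even untagged particles can give light, possibly because their own proteins weakly activate the detection enzyme. Scarce cargo may be "detected" when it is absent.

Likewise, a transporter in negatively charged lipid vesicles can stop working in low-salt buffer without calcium and restart with it. This resembles regulation, yet magnesium serves equally well, probably because the membranes simply need divalent ions.

In both cases, comparing something with nothing lets a common property pass for a special one.

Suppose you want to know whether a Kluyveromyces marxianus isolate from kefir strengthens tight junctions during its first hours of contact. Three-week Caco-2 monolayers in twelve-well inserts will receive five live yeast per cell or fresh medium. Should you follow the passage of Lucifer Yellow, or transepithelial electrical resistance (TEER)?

This design also sets a whole agent against its absence, so its mere presence could move the reading.

| Addition | Claim | Possible generic contribution |
|---|---|---|
| Particles | Cargo is present | Background light |
| Calcium | Transport is regulated | Stabler membranes |
| Yeast | Junctions tighten | Resistance of settled cells |

The explanation in the last row is unproven, but the effect is known. Live yeasts raise Caco-2 TEER nonspecifically for roughly six hours, sometimes while junctions are opening. You could therefore mistake an inert or damaging isolate for a helpful one.

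Particle background can be subtracted, whereas the yeast effect has no established correction. Take the dye route, and save TEER for checking monolayers beforehand or testing filtered supernatant.

Add Lucifer Yellow apically at 1 mg/mL with the yeast. Read basal fluorescence at once and hourly for at least seven hours. Divide the treated wells' increase by the controls' increase and multiply by 100. Values reliably below 100 support tightening, and those reliably above it indicate leakage.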